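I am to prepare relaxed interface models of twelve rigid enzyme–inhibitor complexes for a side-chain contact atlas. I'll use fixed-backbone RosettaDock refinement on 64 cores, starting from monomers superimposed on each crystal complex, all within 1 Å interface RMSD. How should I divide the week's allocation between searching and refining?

These are short searches, and short searches end near where they begin. That becomes dangerous when one answer is handed over and its rivals must be stumbled upon. If I were testing the energy function, even 100,000 random starts could miss a funnel deeper than the native's, and I would need replica exchange to find competitors.

But I only need to settle poses into a basin that I already know. Refinement draws them in from about 3–4 Å, and all my starts are well inside that range.

So global searching gets no time. I'll time a few ordinary refinements, queue 1,000 per complex as independent jobs, and take the low-energy models for the atlas.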